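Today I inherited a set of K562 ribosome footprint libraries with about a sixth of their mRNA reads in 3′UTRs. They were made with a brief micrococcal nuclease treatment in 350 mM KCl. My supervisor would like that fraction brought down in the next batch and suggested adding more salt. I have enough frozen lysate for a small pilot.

More salt is a poor bet. These fragments already survive 350 mM, and I have no basis for predicting anything above that. Their weakness is digestion, which the salt may be restraining. I will therefore go down to 100 mM and try increasing nuclease doses, with a parallel series at 350 mM. I expect both changes to cut the ratio of 3′UTR reads to all mRNA reads, and I will watch gradients for ribosome damage. Only one lab underpins this expectation and others' results are mixed, so my pilot must verify it.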